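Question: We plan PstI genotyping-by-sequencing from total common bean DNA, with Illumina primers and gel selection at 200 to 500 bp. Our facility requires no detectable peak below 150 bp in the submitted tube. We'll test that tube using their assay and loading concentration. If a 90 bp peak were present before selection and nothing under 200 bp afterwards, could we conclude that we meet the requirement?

Best answer: People will ask whether your assay is sensitive enough, but it's the facility's own. A subtler issue is that sizing lumps together different molecules of equal size. Mixed EGFR/HER2 receptor pairs, for instance, can leave a sizing column with EGFR-only pairs and be thought pure.

Something similar may well happen here. In these bean libraries, apparent primer dimer at 90 bp is probably an amplicon from partial priming on mitochondrial DNA. Organelle depletion with Triton X-100 and two-step PCR annealing at 72°C suppress it, whereas a gel only removes it afterwards.

Mistaken identity matters, however, only when the conclusion depends on identity. Yours concerns the lengths left in one tube, and a 90 bp molecule would register there whatever its origin. So yes, you would meet the requirement. Submit the pool with its final trace, without further controls.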